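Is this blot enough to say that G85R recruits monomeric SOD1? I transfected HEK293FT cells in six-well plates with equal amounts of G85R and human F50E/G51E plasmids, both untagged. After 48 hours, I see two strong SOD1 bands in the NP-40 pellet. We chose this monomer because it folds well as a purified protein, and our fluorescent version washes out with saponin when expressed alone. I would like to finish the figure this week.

Your washout used a fusion protein, whereas your blot used untagged protein and measured a different property. Human monomer fusions do wash out, yet untagged F50E/G51E becomes about as detergent-insoluble as A4V by 48 hours in HEK293FT cells, with no mutant present. You would expect that band whether or not G85R recruits it.

Set up wells for monomer alone, G85R alone, the pair, wild type and A4V. Keep monomer expression comparable, balance the DNA with empty vector, and extract identically at 24 and 48 hours. Report each protein's pellet-to-supernatant ratio. Unless the lone monomer resembles wild type, stop scoring its presence in the pellet as recruitment. Avoid simply subtracting its baseline, too, because this pair can lower each other's insolubility early and still both pellet later.

To look for association, co-express fluorescent fusions, apply 0.1% saponin for 30 minutes before fixing, and check for monomer retained in mutant inclusions. Include each fusion alone and swap the tags. If retention depends on the tag arrangement, call the result inconclusive.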